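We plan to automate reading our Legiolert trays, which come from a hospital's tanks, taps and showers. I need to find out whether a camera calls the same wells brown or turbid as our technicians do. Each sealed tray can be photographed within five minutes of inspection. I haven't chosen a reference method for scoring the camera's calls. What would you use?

The obvious worry is colour developing between readings, but five minutes is negligible after a week's incubation.

A subtler issue is that one visible signal stands for one species in a mixed community, and anything else producing it inflates the count. Sugar probes for particular B cells likewise stain unintended ones, probably through other receptors. With Legiolert, other bacteria can repeatedly saturate one outlet's trays while another gives true positives, so reporting concentrations requires confirming random positive wells from every tray.

Your question, however, concerns agreement about appearance. A brown well should be called brown whichever organism grew there. Use ordinary visual reading as the reference. Have two technicians score independently, blind to the camera, include faint and negative wells, and report agreement separately for large and small wells.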